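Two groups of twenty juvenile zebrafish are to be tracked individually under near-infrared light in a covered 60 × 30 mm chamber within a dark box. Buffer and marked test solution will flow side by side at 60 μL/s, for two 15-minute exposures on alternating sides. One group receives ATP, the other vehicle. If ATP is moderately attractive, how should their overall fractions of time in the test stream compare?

If I imagine this giving a wrong answer, I first suspect that fish favour one side because of uneven flow or lighting. But the test stream spends equal time on each side, so a fixed bias cancels, and the vehicle group shares the same chamber. To hide attraction, the bias would have to hold fish almost permanently on one side, which is unlikely in darkness and would be obvious in the tracks.

What the vehicle group couldn't reveal through its score is blurring of the streams, since it would give one half regardless. The chamber holds 1.8 mL per millimetre of depth, so renewal at 60 μL/s takes roughly 30 seconds per millimetre. Swimming could therefore disturb the boundary for a while, and side changes won't be instant. That could shrink the preference, but erasing it would take sustained mixing across the width, which the marker would show. I would score against the visible stream once it is established.

I expect the vehicle group to spend about half its time in the test stream and the ATP group moderately more, perhaps 0.6 to 0.7 as a rough illustration, with the preference following ATP when the sides switch.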